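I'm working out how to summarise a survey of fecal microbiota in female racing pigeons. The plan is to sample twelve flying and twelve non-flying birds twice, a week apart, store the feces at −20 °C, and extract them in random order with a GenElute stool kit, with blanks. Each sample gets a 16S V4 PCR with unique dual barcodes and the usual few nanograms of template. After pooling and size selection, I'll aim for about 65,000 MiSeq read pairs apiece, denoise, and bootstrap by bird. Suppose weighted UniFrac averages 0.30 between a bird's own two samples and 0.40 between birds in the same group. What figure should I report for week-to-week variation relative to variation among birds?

I'll follow a bacterium out of the pigeon. It meets oxygen and cooler temperatures, and if it tolerates air it may resume dividing. That would take hours to reshape the community, so prompt freezing leaves little opportunity. At −20 °C it stops growing and may rupture, but its DNA stays in the tube and can still be counted. Any resistance to lysis should affect it similarly in both weeks.

Its 16S gene then faces chance at pipetting, amplification and sequencing. Could that make identical material look 0.30 apart? A few nanograms of bacterial DNA holds roughly a million gene copies, and even if most of the extract were bird or food DNA, tens of thousands would probably remain. At 65,000 reads, a lineage making up 10% has a counting error of only about 0.1 percentage points. PCR adds some scatter, and unique dual barcodes keep misassignment low. Rare sequences will come and go, but weighted UniFrac gives them little weight. My rough estimate of the technical distance is a few hundredths. Even subtracting 0.03 from both figures, as a crude check, only moves the ratio from 0.75 to 0.73.

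I would therefore report 0.30/0.40 = 0.75, with both means and the interval from bootstrapping by bird. In words, a bird's samples taken a week apart are about 75% as dissimilar as samples from different birds in the same group, indicating substantial weekly change and a modest individual signature. I would label this a ratio of mean distances, since it is not a share of variance.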